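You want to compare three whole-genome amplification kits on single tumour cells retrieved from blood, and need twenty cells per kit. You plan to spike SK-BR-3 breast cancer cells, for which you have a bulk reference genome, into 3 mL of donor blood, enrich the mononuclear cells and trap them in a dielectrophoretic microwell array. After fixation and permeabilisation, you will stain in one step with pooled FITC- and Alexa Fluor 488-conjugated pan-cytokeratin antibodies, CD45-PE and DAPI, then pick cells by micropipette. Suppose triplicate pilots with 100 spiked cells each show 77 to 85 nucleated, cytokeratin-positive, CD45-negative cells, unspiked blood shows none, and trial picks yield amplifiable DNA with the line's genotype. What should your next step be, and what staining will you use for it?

You need sixty cells in total, and each pilot shows 77 to 85 candidates from 100 spiked. That is consistent recovery, with enough in one run to cover the comparison if picking is reasonably efficient.

Could the candidates be blood cells? Unspiked blood gives none, CD45 excludes leukocytes, and trial picks carry the line's genotype. Together these make mistaken identity unlikely. The two green dyes cannot be told apart, but both report cytokeratin, so nothing is lost by pooling them.

Consider the amount of antibody next. Much less would hide dim cells, while much more would raise background on leukocytes. With about four-fifths of the input detected and clean negative samples, you appear to be comfortably between those limits. Brighter or sequential staining could recover only a few more cells, which you do not need. Patient cells with weak cytokeratin might demand more, but you are comparing kits on SK-BR-3.

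Fixation deserves a closer look because it touches the DNA. Too little would lose cells during permeabilisation, and too much would impede amplification. Your recovery and amplifiable picks argue against either extreme. They do not prove even genome coverage, but that is what the comparison will measure against your bulk reference. Fixation may also penalise some kits more than others, which is a legitimate part of their performance on cells retrieved this way.

A much larger spike would risk wells containing two cells, while a much smaller one would scatter your picks over many preparations. One hundred is a sensible number to keep.

Go ahead with the kit comparison, using the same one-step stain of pooled FITC and Alexa Fluor 488 pan-cytokeratin antibodies, CD45-PE and DAPI, with fixation unchanged. Pick twenty single cells per kit, allocating cells from each preparation randomly among the kits so that batch and picking order favour none. I am confident that the pilots justify proceeding, and I see no reason for further staining optimisation.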